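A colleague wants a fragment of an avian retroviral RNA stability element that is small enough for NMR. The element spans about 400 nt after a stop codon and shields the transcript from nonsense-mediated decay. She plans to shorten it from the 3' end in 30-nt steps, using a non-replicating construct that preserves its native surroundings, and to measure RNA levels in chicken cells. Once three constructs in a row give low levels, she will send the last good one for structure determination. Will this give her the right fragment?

Activity in a truncation series can disappear and then come back. In one retroviral stability element assayed in chicken cells, several successive 3' cuts lower RNA levels, yet slightly deeper cuts that remove an entire flanking hairpin leave them near normal. Stopping early there puts the boundary roughly 150 nt too far out. Her stopping rule could therefore crowd the spectra with RNA that the element does not need at this site.

The main change is to let the predicted structure decide how far the series goes.

1. Predict the fold and mark where the structure beside the first inactive cut begins and ends.
2. Make two or three cuts beyond the inactive constructs, including one that removes that structure completely.
3. Measure them in replicate alongside the full element and a construct with no element.
4. If RNA levels recover, take the boundary from the shortest active construct. The deleted RNA is dispensable here, whatever made the longer constructs fail.
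5. If levels stay low, use the last active construct as the working boundary. Try a scrambled replacement of equal length before describing the deleted sequence as required.
6. Map the 5' end, then combine both trims in one construct.
7. Compare each construct with itself under wild-type Upf1 and under dominant-negative Upf1, which inhibits decay. A protected RNA stays near normal in both, whereas the no-element control rises when decay is inhibited.

She should describe the result as the core at the native site. The core of the element mentioned above fails behind a premature stop codon further upstream, where the full element works, so any relocated version should keep its flanks until retested.

She should postpone ordering labelled nucleotides, add the deeper cuts, and prepare the shortest confirmed fragment for NMR.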